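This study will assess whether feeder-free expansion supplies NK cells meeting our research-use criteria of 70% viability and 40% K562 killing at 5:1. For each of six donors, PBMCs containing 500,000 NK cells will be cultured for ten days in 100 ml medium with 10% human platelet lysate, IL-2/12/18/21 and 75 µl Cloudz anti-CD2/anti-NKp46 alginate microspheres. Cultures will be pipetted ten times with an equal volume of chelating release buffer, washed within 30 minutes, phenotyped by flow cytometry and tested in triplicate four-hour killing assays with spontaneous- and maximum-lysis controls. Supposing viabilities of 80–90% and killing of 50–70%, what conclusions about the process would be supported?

Each donor will be judged separately against both criteria, with killing corrected for spontaneous and maximum lysis. The release buffer dissolves alginate by binding calcium, so it also briefly deprives the cells of divalent ions. Injury would require a much longer exposure than the 30 minutes or less used here, which resembles routine handling of lymphocytes in EDTA sorting buffer. Washing and returning the cells to medium restores the calcium and magnesium needed for adhesion and perforin-mediated killing. Any harm would also lower the readings, so it could not create a false pass, and release is itself part of the process being assessed.

Viabilities of 80–90% exceed the threshold by 10–20 percentage points, and killing of 50–70% exceeds it by 10–30 points. Flow cytometry will document the NK content of each harvest. If all six donors fall within these ranges, we will conclude that the ten-day feeder-free process, including bead release, supplies NK cells meeting both research-use criteria in every donor tested.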